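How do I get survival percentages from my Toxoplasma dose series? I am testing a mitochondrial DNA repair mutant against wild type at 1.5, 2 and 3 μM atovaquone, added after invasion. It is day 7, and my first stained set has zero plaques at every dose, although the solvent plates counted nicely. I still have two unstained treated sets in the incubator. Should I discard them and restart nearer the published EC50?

Keep them, because those doses may still separate your strains. Repair mutants can survive atovaquone yet grow too slowly to show plaques by day 7. Search one set at high magnification for clusters of healthy vacuoles. Leave the other undisturbed in drug, and fix both strains around day 12. That date has support from only one lineage, so adjust it by watching your inspection set. Count small plaques too, divide by each strain's day-7 solvent count, and multiply by 100. Report both fixation days. Plaques that emerge only late point to tolerance.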